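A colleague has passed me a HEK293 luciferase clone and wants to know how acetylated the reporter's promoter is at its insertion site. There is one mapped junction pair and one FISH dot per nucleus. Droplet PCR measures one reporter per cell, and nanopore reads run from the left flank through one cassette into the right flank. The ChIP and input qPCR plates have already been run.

Could any of this signal come from somewhere else? It could in a multicopy clone, where a reporter-only tandem array might go unnoticed beside the mapped one and contribute to the average. Here the cell contains one cassette, and continuous reads place it between these flanks. There is no reason to divide copies by blotting or fiber-FISH. I'll adjust the input Ct for the fraction saved, calculate percent input as 100 × 2^(adjusted input Ct − ChIP Ct), compare it with IgG and an inactive region, and report it for this site.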